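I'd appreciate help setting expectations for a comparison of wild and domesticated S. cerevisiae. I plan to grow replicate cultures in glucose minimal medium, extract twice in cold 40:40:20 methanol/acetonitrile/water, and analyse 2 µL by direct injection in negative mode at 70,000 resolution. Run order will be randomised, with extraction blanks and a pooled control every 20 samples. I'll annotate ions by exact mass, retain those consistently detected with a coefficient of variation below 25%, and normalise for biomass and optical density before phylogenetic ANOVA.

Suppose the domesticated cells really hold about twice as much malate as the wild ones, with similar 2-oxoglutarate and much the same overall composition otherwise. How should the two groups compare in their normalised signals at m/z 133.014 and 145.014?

Let's start with what lands at each mass. Deprotonated malate is at 133.014 and deprotonated 2-oxoglutarate is at 145.014. At 70,000 resolution, our peaks are roughly 0.002 wide. Glutamine, an abundant neighbour at 145.062, is more than twenty peak widths away, and the carbon-13 peak of aspartate at about 133.034 is around ten away. Exact mass cannot separate isomers or identical fragments formed in the source, so we should size those up too. A constant background equal to the wild malate signal would shrink a twofold change to 1.5-fold. However, malate and 2-oxoglutarate should be the dominant yeast contributors at these formulas, and we have no reason to expect a rival that large.

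Next we ask whether anything saturates, since all the ions share one spray. As a rough estimate, a millilitre of culture at OD 1 contains about a microlitre of cells. Extracting that into a few hundred microlitres turns millimolar malate into a few micromolar, where the response is usually close to proportional. Total metabolites and salts might approach a millimolar, so ion suppression is likely. But malate is only around a percent of that load, and doubling it barely changes the competition for charge or the filling of the ion trap. With similar overall composition and comparable biomass extracted, suppression should affect both groups alike and largely cancel in the ratio.

We should therefore expect the normalised signal at m/z 133.014 to be about twice as high in the domesticated group, or about one log2 unit higher, and the signal at m/z 145.014 to be about the same in both groups. These comparisons hold for each ion across samples. The two ions have different response factors, so their heights do not directly give the ratio of malate to 2-oxoglutarate.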